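A test can miss an ability by leaving out whatever calls it into use. I have been reading about two examples.

Human cells gather messenger RNA into granules when stressed. Splicing inhibitors suppress this response, but unstressed control cells have almost no granules to lose. The suppression shows only when treated and control cells are both given a stressor.

Dormant darkling beetles may do nothing when tossed into the air, yet fly off a wet tile surrounded by water. Tossing probably gives them no motive. In both cases, the blank result describes the test more than the subject.

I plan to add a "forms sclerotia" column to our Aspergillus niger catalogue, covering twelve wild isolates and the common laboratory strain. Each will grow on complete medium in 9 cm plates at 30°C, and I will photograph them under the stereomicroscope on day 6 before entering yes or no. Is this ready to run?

I would be declaring what a strain can do from one undemanding condition. My plate is the unstressed cell or the tossed beetle, and capable strains would enter the catalogue as "no". The laboratory strain almost certainly would.

The reading can't tell me what to add. It is simply known, without an explanation, that Triton X-100 makes this strain form abundant sclerotia, and that it fails in complete or minimal medium. So I need separate plates of malt extract agar with 1% (v/v) Triton, each spread with 25–100 conidia and scored after six days at 30°C. Wild isolates vary, so I will run the laboratory strain alongside, retry negatives at lower concentrations and on potato dextrose agar with Triton, and head the column "Triton-induced sclerotia".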